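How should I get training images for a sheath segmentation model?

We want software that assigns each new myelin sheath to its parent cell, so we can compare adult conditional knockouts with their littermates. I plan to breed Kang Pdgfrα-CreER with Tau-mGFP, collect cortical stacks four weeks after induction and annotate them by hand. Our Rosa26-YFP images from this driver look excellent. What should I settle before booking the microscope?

Generate your images with the Rivers Pdgfrα-CreERT2 driver. Your YFP results do not validate the new cross: Kang with Tau-mGFP can blanket the tissue in GFP, even with a single tamoxifen injection, so annotators could not identify parent cells. This is not widely documented, so inspect pilot sections at days 7 and 30 before scaling up. Rivers marks a subset of progenitors along with their descendants, so co-stain for PDGFRα and give progenitors their own class. Its weaker recombination can also dilute knockout effects, so verify differentiation results with EdU and CC1 in Kang animals lacking Tau-mGFP.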